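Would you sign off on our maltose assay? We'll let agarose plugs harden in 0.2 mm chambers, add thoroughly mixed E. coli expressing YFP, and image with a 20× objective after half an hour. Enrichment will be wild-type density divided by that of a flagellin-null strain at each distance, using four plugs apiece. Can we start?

You're counting on an even suspension to give even coverage, right up to a pre-existing surface. But a pocket of motionless liquid probably lines that surface, untouched by mixing in the tube, and only things that move under their own power populate it promptly.

Your wild type will get there in seconds, while the null strain may need hours. The ratio could soar near the gel even if maltose attracted nothing.

Change the denominator first, because non-swimmers should be expected to show a gap before their plateau. Substitute two controls that swim without responding: wild type facing plain buffer plugs, and a motile Tar receptor deletion facing maltose. Keep your timing and four plugs, sampling opposite sides. Bin at 10 µm or finer from the gel boundary, normalise to each distant plateau, and compute enrichment against those swimmers.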